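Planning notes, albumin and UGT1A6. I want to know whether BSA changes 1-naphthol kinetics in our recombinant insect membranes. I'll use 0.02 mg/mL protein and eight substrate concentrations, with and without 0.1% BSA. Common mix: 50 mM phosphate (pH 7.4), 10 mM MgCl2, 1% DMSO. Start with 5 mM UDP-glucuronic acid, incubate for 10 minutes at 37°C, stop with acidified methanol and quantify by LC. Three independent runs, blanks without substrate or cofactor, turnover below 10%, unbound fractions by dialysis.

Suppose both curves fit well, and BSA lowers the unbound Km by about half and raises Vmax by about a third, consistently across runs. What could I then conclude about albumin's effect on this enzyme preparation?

I could conclude that 0.1% BSA enhances 1-naphthol glucuronidation by this UGT1A6 preparation, raising intrinsic clearance (Vmax/unbound Km) roughly 2.7-fold, since 1.33/0.5 is about 2.7.

Substrate binding to albumin is already accounted for by dialysis, low turnover limits depletion, and agreement across three runs argues against chance. Could the DMSO be responsible? At 1% it may inhibit the enzyme slightly, but it is equal at every substrate concentration in both arms, so that should largely cancel in the ratio. To mimic activation, BSA would have to relieve the inhibition, and roughly 15 µM albumin cannot sequester a meaningful share of 140 mM DMSO. The solvent can stay as planned.

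The lower Km is consistent with albumin removing competitive inhibitors, such as fatty acids released from the membranes. The higher Vmax means that relief of purely competitive inhibition would not explain everything, although these curves do not identify the mechanism. I would report both parameter changes and the approximately 2.7-fold gain in efficiency under these conditions.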